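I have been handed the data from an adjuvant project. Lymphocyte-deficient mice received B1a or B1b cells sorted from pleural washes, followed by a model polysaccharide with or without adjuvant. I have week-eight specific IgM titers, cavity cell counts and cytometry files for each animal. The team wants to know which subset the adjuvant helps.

I need to know what each mouse ended up carrying. B1a grafts can turn partly B1b, so a boost in that group could belong to either subset, even after dividing by total B cells. Findings are mixed across labs, and pleural cells may behave differently, so I will check. I will gate B1 cells before looking at CD5, then multiply each subset's fraction of live cells by the live yield. If the grafts stayed true, I can compare groups. Otherwise, I will plot titers against each count within transfer groups, keeping the adjuvant conditions separate.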